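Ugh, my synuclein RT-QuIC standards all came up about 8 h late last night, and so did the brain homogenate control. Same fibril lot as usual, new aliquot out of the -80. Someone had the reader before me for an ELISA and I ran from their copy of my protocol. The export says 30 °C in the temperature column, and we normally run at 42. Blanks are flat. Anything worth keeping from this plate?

Yes, keep it as a qualitative run. The temperature is almost certainly your problem, since running 12 °C cooler slows fibril growth and could easily cost you 8 h. The new aliquot is unlikely to be at fault, because it wouldn't have delayed the brain homogenate too.

With flat blanks and working positive controls, any samples that came up clearly in your usual number of replicates can be counted as provisional positives. Negatives and borderline wells need repeating, as weak seeds may simply have run out of time. If the standards are still in order with tight replicates, you can roughly rank samples within the plate. Don't pool the lag times with other runs or subtract 8 h to correct them, because the delay needn't be the same for every seed type and dose. Leave this run out of your control chart limits, too.

If the plate is still sealed in the reader, export the data and let it run on at 42 °C. Late wells could help you decide what to repeat first, provided the blanks stay flat.

Before rerunning, compare their copy with your original, including shaking speed and mode, shake and rest times, read interval and gain, in case temperature wasn't the only change. If the copy says 30 °C, you have your explanation. If it says 42, or incubation is off, check whether the heater was disabled or overridden after the ELISA, and confirm that the empty reader reaches and holds 42 °C.

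Then repeat from your own protocol with the reader prewarmed, using the same fibril aliquot if it has been stored as usual. If samples are precious, run just the standards, homogenate and blanks first. Should both still be late at a confirmed 42 °C, try fresh monomer and buffer next. Save a read-only master protocol, and glance at the temperature over the first few reads before you leave.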